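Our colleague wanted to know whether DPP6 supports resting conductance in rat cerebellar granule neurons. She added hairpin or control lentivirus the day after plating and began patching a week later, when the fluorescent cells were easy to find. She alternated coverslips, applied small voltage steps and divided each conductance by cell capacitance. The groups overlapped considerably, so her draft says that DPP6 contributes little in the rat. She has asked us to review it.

Most people would first patch more cells of the same age, but that would only measure a possibly undeveloped effect more precisely. Mouse granule neurons are still changing electrically at 8–10 days in vitro. They settle at about two weeks, when DPP6 knockdown changes conductance much more. Her matched controls correct for drift, but neither they nor capacitance normalisation can recover an effect that has yet to appear.

The mouse timing rests on limited qualitative evidence and may not transfer to rats, so she should find her own plateau. She should pilot both groups at roughly days 10, 14 and 18 from plating, going later if necessary. Controls should fire strong spike trains without sodium channel blockers, and their resting potential and input resistance should have stopped trending.

She should then fix that window, interleave fresh control and knockdown cells within it, and compare G = ΔI/ΔV near rest. For now, her draft can claim only that she saw no clear difference at day 8.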